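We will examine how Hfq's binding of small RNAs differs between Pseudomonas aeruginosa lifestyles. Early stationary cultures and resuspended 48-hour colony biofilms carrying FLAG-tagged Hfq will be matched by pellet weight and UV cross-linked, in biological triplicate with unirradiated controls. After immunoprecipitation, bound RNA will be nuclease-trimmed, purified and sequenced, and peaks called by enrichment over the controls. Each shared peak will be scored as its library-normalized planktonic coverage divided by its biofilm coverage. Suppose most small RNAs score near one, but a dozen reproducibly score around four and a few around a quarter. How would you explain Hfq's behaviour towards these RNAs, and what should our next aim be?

CLIP coverage measures how much of an RNA is recovered cross-linked to Hfq, relative to the rest of the library. It depends on both the RNA's abundance and the fraction of its molecules bound. The unirradiated controls establish that a peak is real, but the proposed score compares coverage directly between conditions. Neither library normalization nor matching pellet weights corrects for the expression of individual RNAs.

Could abundance alone produce these scores? It would require only fourfold expression differences, which are quite ordinary for bacterial small RNAs between a liquid culture and a two-day colony with different oxygen and nutrient supplies. Such changes would also reproduce well across triplicates.

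The result therefore shows that a dozen RNAs make up a larger share of Hfq's cargo in planktonic cells, and a few a larger share in biofilms. It does not show that Hfq's affinity or preference has changed. The simplest explanation is that Hfq binds these RNAs much as before while their levels vary, although these data cannot separate the two possibilities.

The next aim should be to measure abundance by total RNA-seq that retains small RNAs, using matched samples, and to test whether each CLIP ratio differs from its expression ratio. An RNA that is fourfold higher in both needs no change in binding to explain it. Only RNAs with a reproducible mismatch would justify studies of competition, accessibility or altered Hfq activity.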